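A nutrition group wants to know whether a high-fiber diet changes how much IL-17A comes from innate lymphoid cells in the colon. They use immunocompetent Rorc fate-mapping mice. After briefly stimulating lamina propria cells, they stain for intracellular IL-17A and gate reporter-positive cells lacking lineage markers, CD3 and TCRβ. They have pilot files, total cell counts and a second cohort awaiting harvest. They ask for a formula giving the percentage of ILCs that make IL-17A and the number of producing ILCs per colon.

Both αβ T cells and RORγt-lineage ILCs carry this reporter, and T cells can downregulate CD3 and their receptor together. Because T cells are far more numerous, slight leakage can supply roughly 40–80% of the gate. They retain CD5, which lets us separate the mixture.

Let N be the gated cells per colon, f their CD5-positive fraction, and p and q the proportions making IL-17A among CD5-negative and CD5-positive cells. The apparent number of producers is N(1 − f)p + Nfq. Dividing by N gives the apparent response:

P = (1 − f)p + fq.

A diet that changes only f or q can therefore seem to change ILC function. Multiplying P by (1 − f) does not repair this, because the two populations may respond differently. We must measure p directly.

1. Stain the second cohort for CD5 alongside CD3 and TCRβ, preferably in its own channel, since a shared dump obscures dim cells.
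2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells.
3. Set the CD5 boundary using a fluorescence-minus-one control and the sample's own T cells, then measure f for each colon.
4. Measure p within the CD5-negative cells. The percentage requested is 100p, and the number of producing ILCs is N(1 − f)p.
5. Compare diets using these values, and show the CD5 plots.

The pilot files cannot yield p without CD5, and a borrowed f will not rescue them. Describe that population by its markers and state that it may contain many T cells.

Support for this exclusion comes from few animals, so check it by sorting both fractions for Trac and Trdc quantitative PCR beside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac supports T cell identity without proving rearrangement. Attributing the cytokine to current ILC3s also requires RORγt staining.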